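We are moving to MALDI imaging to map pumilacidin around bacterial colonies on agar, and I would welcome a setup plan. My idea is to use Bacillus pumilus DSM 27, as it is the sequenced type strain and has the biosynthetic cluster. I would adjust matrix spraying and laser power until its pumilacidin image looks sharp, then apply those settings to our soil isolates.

You could spend days tuning for a signal that never comes. In conventional MALDI-TOF, DSM 27 gives no pumilacidin peaks. Perhaps the cluster goes unexpressed, or perhaps its output falls beneath the instrument's reach. I would not count on imaging to reveal any.

Start by getting a strain already shown by chemical analysis to make pumilacidin. Raise it and DSM 27 side by side in Landy medium at 30°C, and check both by ordinary MALDI-TOF after 24 and 72 hours. Prepare surface extracts by vortexing a loop of cells in 50 μl of 50% acetonitrile plus 0.1% trifluoroacetic acid for 15 minutes, then spinning. Measure supernatants too, but rely on the extracts, where most pumilacidin signal is found.

Repeat the extraction on colonies from your imaging agar, and use fragmentation to select the ions to map. Exclude m/z 883.4, 905.4 and 921.4 from that selection, as they correspond to bacillibactin.

Then optimise spraying and laser power on the producer, including the colony itself, and mount it beside the soil isolates in every session.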